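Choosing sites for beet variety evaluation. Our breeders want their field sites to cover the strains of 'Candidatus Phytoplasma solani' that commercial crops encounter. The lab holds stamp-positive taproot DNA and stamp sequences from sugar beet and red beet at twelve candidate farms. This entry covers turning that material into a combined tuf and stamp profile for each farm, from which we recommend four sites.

A farm's profile is only useful if most of its infections are typed. The standard tuf assay can lose about half of infected beets, and sometimes an entire small batch, so complete step 3 before ranking any farms.

1. Stock both primer systems below, plus HpaII and TaiI, so that follow-up work does not wait on deliveries.
2. Perform nested PCR with Tuf1f/Tuf1r and then fTufAy/rTufAy. Start with 25 µL reactions containing 20 ng DNA and 0.4 µM of each primer, passing on 1 µL of a 1:30 dilution. Success appears as roughly 940 bp on 1% agarose.
3. Rerun all negative and barely visible samples from their original extracts, using fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1. These roots are already known to be infected, and changing primers can bring nearly all into the dataset. Find annealing temperatures by gradient on a positive control if necessary.
4. Cut separate aliquots with HpaII at 37°C and TaiI at 65°C. Omitting TaiI could make a farm dominated by tuf-d appear to be dominated by tuf-b.
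5. Score the patterns on 8% polyacrylamide against tuf-a, tuf-b and tuf-d standards. Prepare standards with each system, because product length affects the pattern.
6. Verify each multilocus genotype and random roots from each farm by sequencing, trimming to the fTufAy/rTufAy region so that alignments are comparable. Re-examine tuf-d found with any stamp genotype but STOL, as that pairing is unexpected.
7. Sequence tuf-b products to resolve tuf-b1 and tuf-b2. Give priority to those with stamp sequences in the nettle-associated tuf-a cluster, which are likely tuf-b2 candidates.
8. Keep roots that fail both systems as partial genotypes, because dropping them can hide diversity.
9. Select farms that together cover the genotypes found, and show the numbers typed by each system beside every profile. Recovery has been little examined across regions, so treat any farm with many remaining gaps as provisional.

Do not shorten this procedure to the rescue primers alone until you have checked them on a subset that includes roots the standard primers amplify.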